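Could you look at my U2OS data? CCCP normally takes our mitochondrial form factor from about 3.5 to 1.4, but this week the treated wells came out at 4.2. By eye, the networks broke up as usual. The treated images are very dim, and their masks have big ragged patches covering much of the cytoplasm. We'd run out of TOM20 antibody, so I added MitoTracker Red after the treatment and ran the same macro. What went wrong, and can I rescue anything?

The 4.2 is almost certainly a segmentation artefact caused by the stain. MitoTracker Red needs membrane potential to accumulate, and CCCP had already collapsed it. With so little signal, your macro thresholded cytoplasmic background, and those ragged patches have long perimeters that inflate form factor.

Try a few raw images with background subtraction (rolling ball radius around 1 to 2 µm), light smoothing and a stricter threshold. If the masks now follow the fragments you can see, rerun both groups that way, but treat the numbers as provisional because you will miss the dimmest mitochondria. Otherwise, have a colleague score coded, contrast-adjusted cells as tubular, intermediate or fragmented. Don't pool either result with your TOM20 data.

The best rescue, if you still have fixed wells, is to restain for HSP60 or ATP5A, or for TOM20 when it arrives. Use a 488 or 647 secondary to avoid the residual red signal, and reimage the controls too. The plate should keep for a couple of weeks in PBS with azide at 4 °C, and treated values should come back near 1.4.

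If you must repeat without antibody, load 100 nM MitoTracker Red CMXRos for 20 to 30 minutes and wash before adding CCCP. Some signal may still leak out, so check one treated well first.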